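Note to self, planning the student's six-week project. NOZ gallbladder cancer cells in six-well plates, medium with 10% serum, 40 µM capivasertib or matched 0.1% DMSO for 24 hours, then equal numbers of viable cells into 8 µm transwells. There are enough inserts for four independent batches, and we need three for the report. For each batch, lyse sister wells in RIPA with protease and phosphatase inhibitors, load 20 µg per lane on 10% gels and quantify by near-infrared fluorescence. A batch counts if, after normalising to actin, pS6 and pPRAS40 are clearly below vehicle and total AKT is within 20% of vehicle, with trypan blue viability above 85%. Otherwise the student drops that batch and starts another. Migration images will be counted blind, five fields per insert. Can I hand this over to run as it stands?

During treatment, serum will bind some capivasertib, but 40 µM leaves ample margin, and pPRAS40 and pS6 will show whether the pathway is inhibited. Off-target activity at that dose limits the wording of the conclusion without preventing the experiment. Dead cells may be washed away before counting, flattering viability, but seeding equal viable numbers largely protects the comparison.

The cells then pass through harvesting into inserts, where no drug is specified. Capivasertib is reversible, so signalling could recover during migration while the sister wells, lysed earlier, still show inhibition. That risk is cheap to remove.

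In the lysates, the inhibitors protect phosphorylation, and although PRAS40 runs close to actin, two fluorescence channels can distinguish them. The greater difficulty comes when the measurements decide which batches survive. Lower phosphorylation and good viability are reasonable evidence that treatment worked. Unchanged total AKT is not required for that, and actin already controls loading. Over 24 hours, inhibition can alter protein synthesis, turnover and feedback, while this class of drug hyperphosphorylates AKT, which can affect recognition by some antibodies. Total AKT signal could therefore shift in a properly treated batch, and ordinary blot variation can itself approach 20%.

A rejected batch will already have used its inserts by the time the blot is read. Two rejections would make three reportable batches impossible, and if the drug really shifts AKT, repetition would tend to fail again or select atypical batches. Blind counting cannot repair that selection.

The plan should not go over unchanged. Confidence is high that the AKT criterion is an unnecessary risk, although whether AKT will shift in these cells is unknown. Hand it over with total AKT recorded as a result instead of an acceptance criterion, and with drug or matched vehicle kept in both transwell chambers.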